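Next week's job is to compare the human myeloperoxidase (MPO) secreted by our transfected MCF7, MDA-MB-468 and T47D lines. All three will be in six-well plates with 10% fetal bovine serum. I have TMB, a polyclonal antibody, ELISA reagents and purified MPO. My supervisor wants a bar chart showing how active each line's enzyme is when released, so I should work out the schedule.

The schedule has to start with the medium. Peroxide there will kill off MPO activity irreversibly, and serum won't save it. Since the ELISA counts ruined enzyme too, and each line loses a different share, unprotected wells could give me a chart of peroxide damage.

Catalase protection is established for T47D, and practical experience supports it for my other two lines. All three will get it.

On Monday I'll switch to medium with 0.5 µM catalase. On Tuesday I'll replace it with a fresh batch of the same. On Wednesday, at 48 hours, I'll collect and add 50 nM more. Monday and Tuesday are what count, because Wednesday's addition repairs nothing.

Catalase would steal the assay's peroxide, so I'll capture MPO on high-binding wells coated with 2 µg/mL antibody, wash, and give the TMB 30–45 minutes. Antigen gets its own wells, and both assays get purified standards. If activity per antigen falls far below the standard's, I'll rerun with a higher dose. I'm ordering catalase today.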